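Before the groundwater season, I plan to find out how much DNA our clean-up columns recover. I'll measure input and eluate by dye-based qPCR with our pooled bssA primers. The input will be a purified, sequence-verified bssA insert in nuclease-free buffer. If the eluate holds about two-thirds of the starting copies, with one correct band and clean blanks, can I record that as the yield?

The dye reports any double-stranded DNA, so a count is only as good as the product's composition. That matters when broad primers meet environmental DNA, where a convincing band can conceal a mixture and I would sequence clones before trusting the number.

Here the only template going onto the column is verified bssA. No community DNA is available to supply other genes, and a single band with clean blanks gives me no reason to suspect primer artefacts. I'll divide eluted copies by input copies as usual and record that as the yield.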